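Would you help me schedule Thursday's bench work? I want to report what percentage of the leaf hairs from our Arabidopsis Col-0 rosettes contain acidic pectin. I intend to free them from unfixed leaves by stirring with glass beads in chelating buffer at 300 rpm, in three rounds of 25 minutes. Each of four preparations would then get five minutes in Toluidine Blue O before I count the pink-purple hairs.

Book at least an hour for the stain. After five minutes, most gently stirred Col-0 hairs are still clear or faint despite containing pectin, so your percentage would be far too low. By an hour they are pink-purple.

Mix 20 µL of suspension with 20 µL of dye, starting with a 0.02% (w/v) aqueous solution, and leave it in the dark at room temperature. Count under brightfield, including pale hairs in the total. An hour isn't guaranteed to colour every hair, so report the percentage stained, and give all four preparations identical release and staining times.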